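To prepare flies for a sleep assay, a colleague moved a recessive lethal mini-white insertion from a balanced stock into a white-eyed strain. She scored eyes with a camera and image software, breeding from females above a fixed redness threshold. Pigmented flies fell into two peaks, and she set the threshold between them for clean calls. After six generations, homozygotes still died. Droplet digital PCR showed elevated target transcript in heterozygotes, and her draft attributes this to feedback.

The feedback claim should wait, because this line may have lost the allele. Two pigment peaks among females of equal age suggest two insertions separating by recombination once the balancer was removed. Mini-white output depends on insertion site, so the threshold could have rejected the intended allele. A camera cannot tell which peak is correct.

Neither supporting observation establishes identity. An unrelated insertion can also be homozygous lethal, and a line carrying it can differ from wild type in target expression.

I recommend a PCR across the boundary between transposon and target gene, alongside a transposon-internal reaction and a genomic control. Include both parental strains. If her line gives the internal band without the boundary band, she should restart from the balanced stock, breed each pigment class separately, and genotype the founders after they lay. Positive lines need backcrossing until only one pigmented class remains, followed by another PCR.

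She can then repeat the transcript measurement against wild-type siblings, allowing for a reduction well short of half.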